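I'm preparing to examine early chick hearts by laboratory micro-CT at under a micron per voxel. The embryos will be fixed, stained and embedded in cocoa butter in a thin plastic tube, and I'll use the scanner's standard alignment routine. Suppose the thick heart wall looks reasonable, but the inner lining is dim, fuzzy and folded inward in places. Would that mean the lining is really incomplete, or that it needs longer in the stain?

That result would not establish either. You would be imaging a moist layer one cell thick in an unshielded tube, and under those conditions the scan itself can give softer edges, weaker endocardial signal and extra collapse. Your alignment routine moves each image as a whole, so it cannot put back a membrane that has changed shape.

A reflective wrap can lessen all three problems. It probably does so by keeping the source's radiant heat off the specimen, and its slight filtering of the X-rays could supply some of the gain. Here is what I would do before changing the stain.

First, take confocal images before any micro-CT preparation. They will show whether the lining was continuous and what shape the heart had.

Next, keep the cocoa butter, which gives an even background, and use a 4 mm straw. Cover the outside with three layers of aluminised Mylar, about 120 μm altogether, and only then set the exposure. Continue with reference-scan drift correction. That combination resolves the endocardium at 0.5–0.6 μm on a Skyscan 1272 at 40–60 kV with no internal filter.

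Then test it on your own machine. Scan a spare with the wrap and again without it, and take a second spare through the opposite sequence, keeping all settings the same. Look chiefly at sharpness and signal, as folds acquired in the first scan may still be there in the next. If wrapping wins both times, part of the apparent defect came from the imaging, and you should keep it. If the later scan always loses, suspect accumulated damage that may conceal a benefit. If bare scans are just as good in both sequences, leave the film off.

Expect some shrinkage and collapsed lumens regardless, possibly from the concentrated staining solution or another preparation step. Start with wrapped tubes, and report a gap in the lining only where the confocal images support it.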